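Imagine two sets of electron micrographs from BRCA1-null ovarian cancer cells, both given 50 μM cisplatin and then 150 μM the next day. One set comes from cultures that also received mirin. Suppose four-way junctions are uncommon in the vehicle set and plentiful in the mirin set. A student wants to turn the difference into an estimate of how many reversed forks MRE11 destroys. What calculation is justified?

Measure fiber tracts under the same two doses, with and without mirin, before subtracting anything. The reason follows from how the count arises.

Roughly, reversed forks seen = rate of formation × average lifetime. The difference between the sets measures destruction only if mirin leaves formation alone. One count cannot fix two unknowns, so we need a separate measure of loss. IdU incorporated before the second dose provides it, since extensive degradation shortens that tract.

In these pre-dosed cells, tracts are intact without mirin, and my bet is that formation is low. Repriming leaves gaps, so score those on daughter arms too, omitting the junction. Mirin makes them scarcer. One suspicion is that it trades repriming for reversal, though it could instead be stopping tiny resections and keeping gaps invisibly small.

My first try at separating these would be identically treated BRCA-proficient cells, whose forks are protected, alongside a no-pre-dose control. Low reversal raised by mirin points toward formation, while high, unaltered reversal decides nothing.

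Unless tracts shorten and mirin prevents it, report the difference as mirin-sensitive reversal and drop the destruction estimate.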